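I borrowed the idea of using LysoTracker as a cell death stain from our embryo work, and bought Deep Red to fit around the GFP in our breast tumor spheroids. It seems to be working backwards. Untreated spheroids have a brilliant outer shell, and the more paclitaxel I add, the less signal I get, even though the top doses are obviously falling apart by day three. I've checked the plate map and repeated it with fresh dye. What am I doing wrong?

Your staining is probably fine, but in spheroids LysoTracker Deep Red behaves as a viability stain. In embryos, LysoTracker largely marks the acidic compartments of cells engulfing dead neighbors. In tumor spheroids, Deep Red mainly labels living cells, so total signal falls as paclitaxel slows growth and then kills. The bright shell is also expected, since outer cells are healthiest and most accessible to both dye and light.

Keep your existing data, since you may already have a usable viability curve. Plot integrated signal relative to vehicle, because mean intensity can hold steady or rise slightly in arrested spheroids. The match to viability may vary by model, so check it against GFP and a 3D ATP assay on the same wells. For new plates, use 20 nM dye and read at a fixed time once uptake levels off, at roughly eight hours.

For a signal that rises with death, I would do the following:

- Use DRAQ7, which is far-red and fits around GFP, at about 1 to 3 µM for two to four hours. Leave out LysoTracker Deep Red, because they overlap.
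- If you want to keep LysoTracker, use propidium iodide at 1 to 2 µg/mL instead, checking bleed-through with single-stain controls.
- Add dye without washing, since damaged spheroids are easily aspirated, and include shed cells in the analysis.
- Image at 24, 48 and 72 hours, because paclitaxel arrests cells before killing them.

To confirm the explanation, kill a few spheroids with 1 to 2 µM staurosporine for 24 to 48 hours. They should lose LysoTracker and gain the dead-cell stain.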